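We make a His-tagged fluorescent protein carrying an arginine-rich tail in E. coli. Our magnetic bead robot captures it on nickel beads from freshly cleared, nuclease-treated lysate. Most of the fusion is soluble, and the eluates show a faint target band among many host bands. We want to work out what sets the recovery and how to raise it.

Eluted target equals soluble target times the fraction captured and released. Cationic fusions can bind nickel poorly, possibly through tag masking, so even fresh, nuclease-treated lysate may leave most target unbound. Capture is therefore the term to raise. Add one volume of 2% sarkosyl (N-lauroylsarcosine) to nine of unclarified lysate, mix gently for 15–18 hours at room temperature, then clarify and bind. Elute with 500 mM imidazole plus 0.2% sarkosyl, and dialyze. Folding generally survives. Magnetic beads are untested, so blot the unbound fractions from treated and untreated portions and compare fluorescence per mole of purified target.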